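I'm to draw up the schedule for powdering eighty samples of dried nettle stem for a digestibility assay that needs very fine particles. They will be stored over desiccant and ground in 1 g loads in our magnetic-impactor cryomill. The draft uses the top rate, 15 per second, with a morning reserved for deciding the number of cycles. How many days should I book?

Anyone would first worry about samples getting damp in the queue, but the desiccant covers that. I'm less comfortable that the whole timetable rests on the most forceful setting being the most efficient. Processes often have a productive middle range, above which added drive gets in its own way. In yeast built to destroy a selected protein, flooding the cell with the necessary receptor can leave more of that protein intact, possibly because target and disposal machinery end up on separate receptors.

For me, rate would be the oversupplied ingredient. I might spend the morning adding cycles to chase a size I can't reach, then multiply that bloated program by eighty and still deliver coarse powder.

Dried root in such mills can come out twice as coarse at 15 per second as at 10, without catching up on longer grinding. I can only suspect this of stems, so the pilot must settle rate first. I'll grind spare 1 g loads at 8, 10, 12 and 15 for four 3-minute cycles, size them, and repeat the winner and its neighbours. Next I'll try cycles of 1 to 5 minutes at that rate. The shortest program on the plateau, plus cooling and cleaning, will set the booking.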